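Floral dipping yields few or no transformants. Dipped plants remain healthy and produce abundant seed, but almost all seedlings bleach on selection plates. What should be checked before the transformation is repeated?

Check the selection first, then the Agrobacterium. Even a good dip yields only around 1% transformants, so nearly all seedlings should bleach, and several thousand seeds need screening (1,000 Arabidopsis seeds weigh about 20 mg).

Confirm that the agent matches the plant marker in the T-DNA, since the bacterial marker often differs, and plate a known resistant line beside wild type. Usual concentrations are 50 mg/L kanamycin, 15 to 25 mg/L hygromycin or 10 mg/L glufosinate. If the resistant control dies, remake the plates and rescreen the remaining seed before dipping again.

If it survives, verify the construct in the Agrobacterium by colony PCR, and check for any required helper, such as pSoup for pGreen. Grow a fresh culture with antibiotics and resuspend to an OD600 of about 0.8 in 5% sucrose with 0.02 to 0.05% Silwet L-77. Use plants with many unopened buds, because flowers that are already open give plenty of seed but hardly any transformants. Clip off existing siliques, keep the plants covered overnight after dipping, and repeat a week later.

Dip a few plants with a proven vector alongside. If only that works, sequence the construct, and if it is intact, suspect a harmful insert and try an inducible promoter.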